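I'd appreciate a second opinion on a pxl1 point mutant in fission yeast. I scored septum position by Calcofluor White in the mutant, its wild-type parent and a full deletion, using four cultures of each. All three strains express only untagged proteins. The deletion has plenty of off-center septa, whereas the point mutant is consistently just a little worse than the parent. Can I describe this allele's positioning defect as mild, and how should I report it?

Yes, you can. A mild phenotype would be suspect in a GFP-Bgs1 background, because that fusion partly rescues cells lacking Pxl1 and shrinks their difference from wild type. Your strains express only untagged proteins, so the direct comparison holds. Calculate percent offset as 100 × (L/2 − d)/L, where L is cell length and d is the distance from septum to nearest tip. Show the distributions, then report each mutant's difference from the parent in the fraction above 10%, with confidence intervals across cultures. Call the allele mild, and show the deletion beside it for scale.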